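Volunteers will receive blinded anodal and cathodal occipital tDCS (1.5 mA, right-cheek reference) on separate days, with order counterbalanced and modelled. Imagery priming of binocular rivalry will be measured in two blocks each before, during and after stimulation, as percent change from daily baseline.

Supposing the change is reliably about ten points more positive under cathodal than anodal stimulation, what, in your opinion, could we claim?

The comparison is well protected. Each volunteer serves as their own control, daily baselines absorb day-to-day shifts, and counterbalancing deals with session order. Practice and fatigue within a session should affect both polarities similarly, so they are unlikely to create a reliable ten-point gap.

The absence of a sham condition matters only for how that gap is divided. Cathodal stimulation might raise priming, anodal stimulation might lower it, or both might contribute, and change from baseline cannot settle this because it includes ordinary drift. That leaves the difference between polarities intact. The occipital electrode makes visual cortex a plausible site of action, although the current spreads and excitability is not measured here.

We could claim that the polarity of stimulation with this montage causally affects imagery priming of rivalry, with cathodal stimulation giving a change about ten percentage points more positive, relative to baseline, than anodal. This is consistent with lower visual cortex excitability favouring stronger imagery.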